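Can something be true in theory and still be unsafe to assume? A cow's DNA-based breeding score should be entirely heritable, being calculated from genes. Yet it can appear much less so, probably because pedigrees and genotypes contain mistakes. Insisting on perfect heritability should then make the score look less accurate than it is.

The general difficulty is that locking part of a model moves its error into whatever remains adjustable.

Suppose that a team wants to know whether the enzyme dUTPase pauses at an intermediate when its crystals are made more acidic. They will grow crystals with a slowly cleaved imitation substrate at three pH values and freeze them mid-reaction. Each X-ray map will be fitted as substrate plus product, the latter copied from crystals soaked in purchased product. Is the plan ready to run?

Authentic product sounds as safe as a heritable gene score, but its position is another locked assumption, and any mismatch will be charged to something else. For breeders, that is accuracy. Here it is the apparent chemistry.

Cleavage turns a phosphate group inside out, like an umbrella. In the one dUTPase where this is documented, product made inside the crystal holds that pose even when the assisting metal and severed fragment are no longer visible. Soaked product settles differently. Using it leaves one oxygen's signal unclaimed, suggesting an intermediate with five bonds to phosphorus.

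The team should take its reference from the same crystals, aged until cleavage is complete. At each pH, they should set some aside without fresh substrate and sample several ages, continuing past four days. When the two outer phosphates have disappeared and the remaining one is still sharp, they should build its pose from that map and use it to fit the mid-reaction crystals.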